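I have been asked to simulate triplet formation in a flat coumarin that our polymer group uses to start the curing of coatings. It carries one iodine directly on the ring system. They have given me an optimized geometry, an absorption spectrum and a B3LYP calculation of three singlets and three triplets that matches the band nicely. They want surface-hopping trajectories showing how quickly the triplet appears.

Before I reuse that setup, I need to know which states supply the spin–orbit coupling (SOC). Low ππ* states typically couple to one another by a few cm⁻¹. Excitations from iodine's in-plane lone pair can couple to them by hundreds, so they may matter even 2 eV above S1. These nπ* states involve charge transfer, and B3LYP can put them over 1 eV too low without spoiling the absorption band. Mixing goes roughly as (SOC/gap)², so half the gap means four times the mixing.

I will start with ten singlets and ten triplets in ADC(2), adding roots until I see the iodine nπ* and C–I σ* states. Then I will run B3LYP, M06-2X and BHLYP with the same triple-zeta basis and pseudopotential, match states by their orbitals, and drop any functional that puts those states far too low. The trajectories must reach high enough to include the strongly coupled partners.

Support for this approach is narrow and comes from BODIPYs, so I will let my coumarin's own energies and couplings decide, rechecking them along relaxation and out-of-plane bending.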